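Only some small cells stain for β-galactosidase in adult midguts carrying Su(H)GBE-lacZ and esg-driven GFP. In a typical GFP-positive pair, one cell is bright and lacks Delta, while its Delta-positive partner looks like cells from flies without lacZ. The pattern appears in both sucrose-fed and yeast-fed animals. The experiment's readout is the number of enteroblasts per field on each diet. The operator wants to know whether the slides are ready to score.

This is the expected pattern, and the slides can be scored.

Dark Delta-positive cells are a problem when the aim is to measure Notch activity in stem cells. Su(H)GBE-lacZ misses their low baseline activity, so that job requires E(spl)mβ-lacZ, checked against Notch RNAi. Here the readout is an enteroblast count. A reporter that marks enteroblasts and leaves stem cells at background suits that purpose, so keep the present stock.

Image the same midgut region in every animal with identical settings. Set a positivity threshold using the lacZ-free guts and clearly labelled control cells, and hold it constant across diets. With the sample labels hidden, count cells that are positive for GFP and β-galactosidase and negative for Delta. Step through the stack wherever cells touch, so that two are not scored as one.

Record total cells per field as well, since diet can change cell size and packing. Average the fields within each gut, and compare diets with the gut as the unit of replication.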